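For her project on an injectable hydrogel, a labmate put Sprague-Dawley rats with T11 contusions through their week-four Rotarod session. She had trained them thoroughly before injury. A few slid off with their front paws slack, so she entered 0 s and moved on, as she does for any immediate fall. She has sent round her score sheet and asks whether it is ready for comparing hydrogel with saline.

The slack front paws are the clue. T11 injury spares the forelimbs, so these rats may have been refusing, and scoring refusals as zeros adds variance and dilutes treatment differences.

Before continuing, she should fix a rule that attempts require forepaw grasping and effort, recorded blind and separately from latency. Failed attempts keep their zeros. Non-attempts persisting after a health check and two rested retries get blank latencies. She should average attempts, report refusals by group and week, and check whether zeroing refusals changes her conclusion. The criterion is unvalidated, so a second blinded rater should check videos.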